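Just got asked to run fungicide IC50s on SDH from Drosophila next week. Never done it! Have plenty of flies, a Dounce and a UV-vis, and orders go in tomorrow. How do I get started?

I'd make crude mitochondria and follow succinate:cytochrome c reductase at 550 nm. This uses the membrane's own quinone, whereas decylubiquinone in the usual DCPIP assay competes with these fungicides and makes them look weaker. PMS can also underestimate inhibition. Order succinate, cytochrome c, KCN, rotenone, glycerol-3-phosphate, malonate, fatty acid free BSA, DMSO and your fungicides, plus any buffer or protein assay supplies you lack.

Gently Dounce about 200 chilled flies in 2 mL of cold 250 mM sucrose, 10 mM Tris and 1 mM EGTA, pH 7.4. Filter through mesh, spin at 500 g for five minutes, then spin the supernatant at 9,000 g for ten. Resuspend in 300 µL, measure protein and freeze aliquots at -80 °C.

For a 1 mL cuvette, use 25 mM potassium phosphate at pH 7.4, 20 mM succinate, 0.3 mM KCN (highly toxic, never acidify), 3 µM rotenone, 1 mg/mL BSA and 10 to 30 µg protein, adjusted to match uninhibited rates across preps. Incubate with fungicide for ten minutes at 25 °C, which also lets succinate activate the enzyme. Start with 50 µM oxidized cytochrome c and read for three minutes.

Spend day one checking that rates are linear, scale with protein and largely disappear with 20 mM malonate, then subtract what remains. Find each fungicide's range with tenfold dilutions, then run eight threefold steps on three independent preps, holding DMSO at 0.5% throughout. Fit percent of solvent control with a four parameter logistic. Some fungicides may precipitate before reaching 50%, so report those IC50s as above the highest soluble dose.

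The assay also needs complex III, which some fungicides inhibit, so repeat each titration with 20 mM glycerol-3-phosphate replacing succinate to bypass SDH. A much higher IC50 there attributes your result to SDH. If they're close, report that both complexes may contribute.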